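Repetition tests only the things that change between repeats.

Antibodies from one rabbit cohort may reproducibly inhibit parasites better than those from another given an identical vaccine. The reason is unknown, but a new vaccine can consequently look poor against archived samples, however carefully they are retested.

Likewise, the artificial network layer judged most similar to an auditory brain area can stay constant across people. Change the similarity measure, and hence the weighting of features, and the winner changes. Each judgement partly reflects its setup.

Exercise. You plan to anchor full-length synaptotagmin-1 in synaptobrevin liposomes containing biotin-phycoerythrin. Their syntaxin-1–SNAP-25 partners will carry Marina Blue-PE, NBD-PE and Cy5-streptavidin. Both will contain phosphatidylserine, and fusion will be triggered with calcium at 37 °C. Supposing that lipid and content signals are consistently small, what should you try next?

Solution. The consistency comes from a single configuration of reporters, so it cannot distinguish a property of the system from a property of that configuration. The probe positions correspond to the archived cohort and the similarity measure. With the soluble C2AB fragment, these positions give the weaker signals. Anchored synaptotagmin is untested, but you should suspect that you could dismiss an active protein.

Since both readouts can hinge on which population is labelled with what, reverse the probes before altering the proteins. Put 1.5 mol% of each dye and Cy5-streptavidin in the synaptobrevin liposomes, and biotin-phycoerythrin in their partners. Remake the original pair alongside, matching size, lipid and incorporation of every protein, and compare across preparations. Two weak results would support low activity. If the reversed pair is stronger, report both, because neither the larger amplitude nor the average establishes the extent of fusion.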